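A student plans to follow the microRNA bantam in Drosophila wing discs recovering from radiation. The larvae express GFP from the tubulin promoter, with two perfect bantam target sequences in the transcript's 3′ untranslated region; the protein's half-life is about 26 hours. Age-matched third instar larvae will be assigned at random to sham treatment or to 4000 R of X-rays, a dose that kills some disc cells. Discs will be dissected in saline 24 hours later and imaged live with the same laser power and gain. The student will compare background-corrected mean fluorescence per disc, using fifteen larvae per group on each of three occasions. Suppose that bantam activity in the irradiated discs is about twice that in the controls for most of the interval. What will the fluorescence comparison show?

I first need to work out how quickly GFP can follow a change in bantam. If doubling bantam activity at most halves GFP synthesis, the existing protein still has to disappear. With a 26-hour half-life, about 53% remains after a day, so fluorescence falls to roughly 0.53 + (0.47 × 0.5), or 76% of control. The slow turnover blunts the response but leaves it measurable.

Growth also dilutes GFP, which speeds the response, while slower growth after irradiation would partly offset the dimming. However, division arrest lasts only hours, arrested cells can keep growing, and control growth is slowing in the third instar. I doubt this would erase the difference.

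Could radiation dim GFP independently of bantam? To match the predicted effect, it would have to halve synthesis all day or destroy about a quarter of the protein. That seems unlikely for stable GFP driven by a housekeeping promoter in mostly surviving tissue. A reporter without bantam sites would confirm the attribution.

I expect the irradiated discs to be modestly dimmer, by roughly 15–30%, which should be detectable with 45 larvae per group. The decrease will correctly indicate increased bantam activity, while understating the twofold change.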